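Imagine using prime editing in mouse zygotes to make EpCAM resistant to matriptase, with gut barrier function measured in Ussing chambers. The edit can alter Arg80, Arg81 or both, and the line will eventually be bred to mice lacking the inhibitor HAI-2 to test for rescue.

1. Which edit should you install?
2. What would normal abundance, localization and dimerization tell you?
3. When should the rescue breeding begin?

1. Change only Arg80, to glutamine or leucine. Either blocks most excess cleavage, with comparatively mild, delayed disease. The customary double alanine gives knockout-like mice that leak severely and die within about three weeks.

2. They would exclude only gross defects. Double-alanine EpCAM has normal abundance and localization too, and its human counterpart dimerizes in transfected cells.

3. Wait until you have compared homozygotes' survival, histology and chamber readings with those of wild-type littermates, Epcam knockouts and intestinal matriptase knockouts. Proceed if the two knockouts separate and your line is unlike the Epcam knockout.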